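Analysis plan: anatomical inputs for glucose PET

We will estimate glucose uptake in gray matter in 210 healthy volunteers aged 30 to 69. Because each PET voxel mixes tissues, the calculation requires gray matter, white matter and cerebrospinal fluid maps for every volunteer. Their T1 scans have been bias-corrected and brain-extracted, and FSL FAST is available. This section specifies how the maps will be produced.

MNI priors will be excluded because they can bias FAST even through initialization alone, and averaging the resulting segmentations retains some of that bias. We will first segment every scan in native space without priors. Within each age decade, we will build a template by repeated registration and averaging, warp the partial volume maps onto it, and average each tissue separately. Everyone will then be resegmented with their decade's priors (`-A`, with the transform in `-a`), kept active through final classification (`-P`). Any benefit to the PET estimates will require separate validation.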